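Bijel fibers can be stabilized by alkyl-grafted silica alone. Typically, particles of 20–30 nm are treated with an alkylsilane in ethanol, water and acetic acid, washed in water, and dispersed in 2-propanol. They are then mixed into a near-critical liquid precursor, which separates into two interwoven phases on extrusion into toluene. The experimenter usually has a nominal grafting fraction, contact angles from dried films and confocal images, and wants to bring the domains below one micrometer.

The telling detail is that nothing neutralizes the acetic acid. Even after three washes, the dispersion sits near pH 3, and the final aqueous pH influences the charge that particles carry in alcohol. Expect domains around ten micrometers from such material, and roughly tenfold smaller ones after adjustment.

While the washed silica is still in water, add 0.1 M NaOH until the meter reads 7–8. Stay well below pH 10, above which silica dissolves. Then centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids. Because the best pH depends on grafting, cast a small grid around 13% dodecyl coverage at pH 8 and 17% at pH 7. Inspect each fiber's core, since a fine rim can conceal coarse pores.

Two familiar guides fail here. Contact angles shift only slightly with pH, and the argument that less charge means faster adsorption and finer domains points the wrong way. Why ionization accompanies refinement remains unsettled, so more charge should not be assumed always to help. Repeat the grid whenever the silica or liquids change.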